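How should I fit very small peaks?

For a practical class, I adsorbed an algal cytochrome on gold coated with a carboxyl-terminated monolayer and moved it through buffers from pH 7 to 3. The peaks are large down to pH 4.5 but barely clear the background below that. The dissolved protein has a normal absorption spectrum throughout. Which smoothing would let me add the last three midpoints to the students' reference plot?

Best answer: Smoothing those bumps could put a bend in your plot that students would mistake for a protonation of the native protein. The remnant may represent a damaged or unrepresentative fraction of the film. Even with a normal solution spectrum, a protein can lose its electrode response for good in acid.

Leave those points out and put the electrode back at pH 7. Calculate recovery as the peak area now divided by the original area, subtracting the baseline from both. Run another film through equally many transfers at pH 7 to see what handling alone costs. Then locate the boundary with closely spaced buffers around 4.5, giving each its own new film and return measurement. End the plot where recovery drops below the control or the wave becomes unclear.

To find the cause, check the dissolved protein's fold by circular dichroism, repeat under a dialysis membrane to stop escape, and add salt to test for reversible electrostatic effects. Lasting loss despite intact solution spectra points to the surface. Distortion there is a likely explanation, though these checks cannot prove it.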